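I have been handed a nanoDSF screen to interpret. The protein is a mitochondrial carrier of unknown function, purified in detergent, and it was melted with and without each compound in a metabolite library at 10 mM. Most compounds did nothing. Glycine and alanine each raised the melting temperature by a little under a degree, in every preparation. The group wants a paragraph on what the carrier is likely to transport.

My first instinct is to rank the shifts over buffer and propose small, neutral amino acids. But glycine and alanine can add roughly 0.5–1°C to carriers that transport neither, even at 10 mM. Replication only tells me the shift is real. Similar compounds can share a nonspecific effect, and they can top a library that lacks the true substrate.

So I need to vary the protein. I will test both hits at 10 and 50 mM on our target and on the phosphate, ADP/ATP and dicarboxylate carriers, matching buffer, detergent and lipid. For each protein I will calculate ΔTm = Tm(with compound) − Tm(without compound), taking errors from independent preparations. The effect is documented in only a few carriers, so this also checks its size in our conditions.

A compound that shifts our target well beyond the others goes on to liposome transport assays. If they all respond alike, I will broaden the library. For now, my paragraph will say that the shifts are compatible with nonspecific stabilization and that no convincing candidate has emerged.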